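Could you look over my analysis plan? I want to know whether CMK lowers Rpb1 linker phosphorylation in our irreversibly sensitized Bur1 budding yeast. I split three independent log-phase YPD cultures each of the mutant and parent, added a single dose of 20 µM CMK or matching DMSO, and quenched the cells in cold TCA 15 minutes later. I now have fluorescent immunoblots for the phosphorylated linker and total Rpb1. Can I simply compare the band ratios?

A hasty comparison of treated mutant with treated parent would credit CMK with any defect caused by the sensitizing mutations themselves. Use each strain's own DMSO sample as its baseline, and your ordinary ratio analysis is right.

A single dose in liquid becomes a concern when cells have about one cell cycle, roughly 60–90 minutes, to regain phosphorylation. That is why growth is tested with dilute spots on 10 µM CMK agar, where arrest can last days, and why long liquid treatments may need dosing every 20–30 minutes. You quenched at 15 minutes, ahead of that recovery, so your design needs no change.

1. Confirm that the bands are unsaturated, and subtract local background.
2. Divide the phosphorylated linker signal by total Rpb1 in each lane.
3. Divide each CMK ratio by its paired DMSO ratio.
4. Plot all three replicates for each strain.

Experience with CMK differs among labs, so check that your mutant shows a consistent drop while the parent stays near one. If so, report inhibition at 15 minutes.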